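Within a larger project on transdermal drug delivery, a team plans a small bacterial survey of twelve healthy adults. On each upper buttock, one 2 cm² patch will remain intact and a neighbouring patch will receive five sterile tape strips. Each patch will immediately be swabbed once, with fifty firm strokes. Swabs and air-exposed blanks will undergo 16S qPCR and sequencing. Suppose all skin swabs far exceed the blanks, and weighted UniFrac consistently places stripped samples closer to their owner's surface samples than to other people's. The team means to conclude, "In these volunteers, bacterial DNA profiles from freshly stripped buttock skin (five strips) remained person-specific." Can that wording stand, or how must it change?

The assumption most easily taken on trust is that DNA recovered after stripping comes from the newly exposed layer. The opposite case is physically strong. Five strips remove only part of the stratum corneum, tape reaches poorly into furrows and follicular openings, and fifty firm strokes could collect surface residue from both, or from the patch margins. Stripped samples might then resemble their owner's surface simply because they contain some of it.

That would undermine a claim that deeper skin houses its own personal community. The proposed sentence, however, describes only DNA profiles obtained from freshly stripped skin, and material left in a furrow is part of that skin. Likewise, DNA from dead cells is no objection because viability is not claimed, and immediate sampling is appropriate because nothing is said about recolonisation.

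Low biomass could matter more directly, since stripping reduces the template available to compete with reagent contaminants. Here every skin swab far exceeds the blanks, and a shared background would tend to make people look alike. Processing artefacts would have to track each volunteer and outweigh abundant skin DNA to create the pattern, and nothing stated suggests that.

The remaining issue is whether the comparison measures person specificity. Weighted UniFrac emphasises abundant lineages and can miss differences between close relatives, so consistent matching to owners arises despite its limited resolution. Each patch is swabbed only once, so the surface sampling has not depleted the stripped site. Neighbouring patches may share local features, but the sentence claims no body-wide signature, and it confines itself to the twelve people studied.

The wording can stand as written. Given the supposed results, it can be said with high confidence that, in these volunteers, bacterial DNA profiles from freshly stripped buttock skin (five strips) remained person-specific.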